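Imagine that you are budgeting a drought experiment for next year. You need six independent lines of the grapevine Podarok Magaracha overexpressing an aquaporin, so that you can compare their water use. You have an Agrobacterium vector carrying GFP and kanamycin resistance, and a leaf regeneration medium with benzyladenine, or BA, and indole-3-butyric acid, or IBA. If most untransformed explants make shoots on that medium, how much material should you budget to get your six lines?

A quick estimate would multiply that regeneration rate by an infection rate, and it would promise you plants that never arrive. On BA and IBA, this cultivar's inoculated leaves make fluorescent callus under kanamycin, but no transgenic plants. Adding IBA won't rescue your drought experiment.

So change the auxin before you do any arithmetic. Use indole-3-acetic acid at 0.4 mg/L, with 2.5 mg/L BA, in modified Murashige and Skoog medium. Those doses work, though they aren't an established optimum. You can keep them from preculture through shoot formation, adding 50 mg/L kanamycin and 150 mg/L timentin after co-cultivation.

Now we can budget. At most a few explants in a hundred will give you a fluorescent shoot. You elongate those shoots on the explant, in darkness, before rooting, and most will fail to elongate. Six glowing shoots are therefore a long way from six lines, and you must keep the two counts apart. Pay for many hundreds of explants on the new auxin, and book the greenhouse according to your confirmed plants.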